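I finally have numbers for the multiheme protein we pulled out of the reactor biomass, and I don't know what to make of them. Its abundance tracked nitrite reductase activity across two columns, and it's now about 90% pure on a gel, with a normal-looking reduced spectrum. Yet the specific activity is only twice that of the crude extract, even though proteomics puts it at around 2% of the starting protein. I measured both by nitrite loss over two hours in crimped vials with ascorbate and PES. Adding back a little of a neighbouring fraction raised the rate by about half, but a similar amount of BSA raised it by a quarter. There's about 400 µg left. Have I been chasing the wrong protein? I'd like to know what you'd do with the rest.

Not necessarily, and I'd test the assay before giving up on the protein. Going from 2% to 90% should give roughly 45-fold enrichment, a gap that proteomics error is unlikely to explain alone.

My first suspicion is that two hours of nitrite loss isn't an initial rate. Nitrite may run low, electron delivery may be limiting, or NO may accumulate and inhibit the hemes, whereas crude extract can consume it. Next comes damage or adsorption, which a normal spectrum doesn't exclude. Third, another enzyme may carry most of the activity. A missing partner is less convincing, since BSA gave half the same benefit and neither closes the gap.

I'd freeze 250 µg in small aliquots with 10% glycerol at −80 °C and spend about 75 µg comparing pure protein with crude extract. Try 1, 3 and 9 µg in duplicate 0.5 mL assays, with 0.5 mg/mL BSA throughout, sampling at 0, 5, 15, 30 and 120 minutes. Use 20 mL vials so NO can escape into the headspace. Leave them standing unless a shaken pair does better, since shaking can lower activity, at least in anammox extracts. Include enzyme-free blanks, because ascorbate can consume nitrite chemically, especially at acidic pH. If the curves flatten, recalculate from the early slopes. If rate doesn't scale with protein, vary the PES.

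Use another 50 µg to try reduced methyl viologen as donor and to spike pure protein into crude extract. Much better enrichment with viologen points to a donor problem. A more than additive spike suggests a partner or product removal, and justifies comparing boiled and untreated neighbouring fraction. With the last 25 µg, test hydroxylamine oxidation, since HAO-like proteins can reduce nitrite as a side reaction.

Meanwhile, total the activity at each purification step, which costs no protein. A sudden loss identifies the step to change, while substantial activity in side fractions suggests another enzyme. If proper initial rates still show twofold enrichment, run 100 µg over a different column and follow the activity. Should it separate from the heme peak, send those active fractions for mass spectrometry.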